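Fine ripples in a fitted free energy curve are easily mistaken for molecular detail. They can arise because the noise was pinned at sampling error alone, obliging the curve to chase every other discrepancy in the simulation data.

A tidy fit to a brain spectrum can deceive too. With no component for macromolecules, the signal assigned to the neurotransmitter GABA can broaden, probably taking in signals that belong elsewhere. Each model has been denied something it needs, and makes up for it with what it has.

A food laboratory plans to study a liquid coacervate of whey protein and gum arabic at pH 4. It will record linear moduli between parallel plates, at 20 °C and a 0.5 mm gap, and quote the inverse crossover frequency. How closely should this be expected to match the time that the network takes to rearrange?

The calculation grants the material just one relaxation. If there is also a faster one, the quoted time must accommodate it, as the rippling curve and widened peak accommodate their omissions. For two Maxwell modes, the result is known to be too short, making the network seem more mobile than it is. Whether this coacervate behaves so needs checking.

Expect agreement only if any fast mode has well under a quarter of the slow mode's viscosity. Beyond that, the crossover can fall short severalfold or more. Fit both moduli jointly with one and with two components, and quote the slower time if two describe them better. If neither fits because the spectrum is broad, report the curves and label the number simply a crossover time.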